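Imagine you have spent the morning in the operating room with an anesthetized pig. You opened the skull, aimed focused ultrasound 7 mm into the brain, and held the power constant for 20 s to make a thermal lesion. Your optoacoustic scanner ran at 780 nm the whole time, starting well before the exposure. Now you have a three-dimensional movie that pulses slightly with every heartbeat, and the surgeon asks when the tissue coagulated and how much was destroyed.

Most of you would expect the focus to brighten faster as it cooks and to peak at switch-off. Yet it can start dimming well before you cut the power. Remember that signal is proportional to the Grüneisen parameter times absorption times fluence. Heat pushes the first up, but coagulation adds scattering, and that probably chokes off light to the center. Meanwhile, the warm rim levels off and may finish ahead. Circle the biggest gain, and you might circle living brain. So ask where the rise was interrupted.

First, take each voxel's median over ten seconds of baseline, subtract it, and divide by it. Throw out voxels that sink as soon as heating begins, which are probably limited-view artifacts. Keep the ones that go up and then down.

Next, picture an elongated onion around the focus. Its radius is r = √(x² + y² + (z/h)²), with z along the beam and h the focal length-to-width ratio. Average within layers 0.25 to 0.5 mm thick. When the central trace turns downward, you have your probable onset.

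Now use only frames with the ultrasound on, because cooling tissue dims too. With quiet traces, fit A(1 − exp(−t/τ)) and count layers that rise above noise, break off, and give R² below 0.95. If the heartbeat disturbs your traces, instead count layers whose slope drops below minus five percent per second. Take the outermost one, put its inner and outer radii into (4/3)πhr³, and give the surgeon that rough range.

Be careful, though. Not every group sees this behavior, the slope rule has very thin support, and the timing is unconfirmed. Check that untreated brain stays flat, and tune both cutoffs against your own histology. Expect trouble beside vessels and beyond one or two centimeters of depth.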